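Dear student,

When we make an experiment simple and comfortable, we may remove the very thing that would let a difference show.

People who build fluorescent calcium sensors meet this when they compare variants in buffer without magnesium. Inside cells, magnesium lights up some variants even when calcium is absent, spoiling their contrast. Near equals in the tube can prove far apart in use.

Mould geneticists see a similar pattern, though nobody knows its mechanism. Laboratory Aspergillus niger seems unable to form its compact resting bodies until it is sown thinly on a suitable agar with detergent. On everyday plates, a mutant that has truly lost the ability looks normal.

That brings me to your project.

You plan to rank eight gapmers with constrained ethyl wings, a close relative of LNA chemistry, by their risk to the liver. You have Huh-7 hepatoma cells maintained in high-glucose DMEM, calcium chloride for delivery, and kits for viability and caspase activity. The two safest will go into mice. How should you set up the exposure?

The easy course is to carry over conditions designed to keep cells thriving, and these can cushion an injury. Your maintenance medium would be the plain buffer or the everyday plate. It lets the cells live largely by glycolysis, so a sequence that harms mitochondria might rank among the safest.

With LNA gapmers, glucose can blunt toxicity despite good uptake, probably for that reason, while galactose reveals much clearer death and caspase activation. For your chemistry I only suspect this, so begin with a pilot. Make glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, and a matching glucose version. Titrate to 2–3 µM over two to five days, including constrained ethyl oligos with known good and bad mouse outcomes. Rank your eight in galactose once those references separate and untreated cells remain healthy.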